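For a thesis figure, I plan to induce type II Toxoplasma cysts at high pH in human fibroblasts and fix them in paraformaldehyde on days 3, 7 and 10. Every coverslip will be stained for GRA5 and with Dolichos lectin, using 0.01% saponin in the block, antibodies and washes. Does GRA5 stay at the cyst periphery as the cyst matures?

Give saponin once, at 0.01% for 10 minutes, then use detergent-free buffers. A stained rim records both where GRA5 was and what survived processing. Continuous saponin spares young rims but erases over half by day 10, probably by extraction, so identical handling manufactures apparent movement. Finding the protein still there by an antibody-independent readout would turn me toward impaired recognition instead. The pulse preserves rims, but leaves day 3 walls without lectin staining and may miss matrix protein. Add continuous-saponin coverslips for those purposes, and judge the periphery from the pulsed set.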